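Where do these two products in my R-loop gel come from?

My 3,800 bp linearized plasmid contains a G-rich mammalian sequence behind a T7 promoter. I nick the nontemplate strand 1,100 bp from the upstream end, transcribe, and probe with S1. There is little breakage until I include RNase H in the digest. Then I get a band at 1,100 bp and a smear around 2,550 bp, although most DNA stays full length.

Your band ends exactly at the nick, and your products total about 150 bp less than the plasmid. That suggests a hybrid-sized gap. RNase H normally restores duplex, but a nicked, displaced strand can remain self-paired, so removing RNA hands the template to S1. Varying hybrid lengths, h, produce the smear at 3,800 − 1,100 − h.

Because the folding is inferred, test the explanation. Digest unnicked and untranscribed samples with both enzymes together, expecting little cutting, and confirm separately that RNase H removes the S9.6 supershift.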